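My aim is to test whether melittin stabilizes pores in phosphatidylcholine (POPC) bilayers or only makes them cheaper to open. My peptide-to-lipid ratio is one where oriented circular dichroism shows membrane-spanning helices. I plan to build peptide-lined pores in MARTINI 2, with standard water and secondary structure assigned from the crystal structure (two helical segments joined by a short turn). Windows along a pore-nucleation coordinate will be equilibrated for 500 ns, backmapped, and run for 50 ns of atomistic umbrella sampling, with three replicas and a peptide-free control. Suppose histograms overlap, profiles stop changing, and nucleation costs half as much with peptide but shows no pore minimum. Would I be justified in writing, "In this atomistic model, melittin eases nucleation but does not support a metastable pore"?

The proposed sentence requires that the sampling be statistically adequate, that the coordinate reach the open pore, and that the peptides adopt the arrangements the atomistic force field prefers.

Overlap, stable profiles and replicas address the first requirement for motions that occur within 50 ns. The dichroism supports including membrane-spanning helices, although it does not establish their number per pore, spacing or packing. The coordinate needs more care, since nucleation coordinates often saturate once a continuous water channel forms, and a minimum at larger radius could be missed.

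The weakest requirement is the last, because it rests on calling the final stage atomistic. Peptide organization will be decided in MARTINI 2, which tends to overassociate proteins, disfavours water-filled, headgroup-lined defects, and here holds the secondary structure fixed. That last feature makes me ask what shapes the chosen assignment permits. The two segments stay helical, but the turn between them lacks helical restraints and can act as a hinge. A peptide could then enter the defect folded, with both ends at one surface, although the dichroism indicates helices that span the membrane. Straightening would carry a charged terminus across the bilayer, which 50 ns is unlikely to allow. All three replicas could share that trap and still give overlapping histograms and steady profiles.

Whether this happens, and at what cost, is beyond deduction. Limited evidence from computational experiments suggests that U-shaped peptides can persist for microseconds and raise the pore free energy by tens of kJ/mol, enough to erase a minimum. Results differ between laboratories, however, so both the explanation and the remedy need testing here.

I would withhold the sentence. Count spanning and U-shaped peptides in the pore before and after backmapping, and repeat the preparation with every residue assigned as helical, leaving the atomistic settings unchanged. If a minimum appears, its absence depended on the preparation. If spanning peptides also give none, the claim becomes defensible over the range sampled.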